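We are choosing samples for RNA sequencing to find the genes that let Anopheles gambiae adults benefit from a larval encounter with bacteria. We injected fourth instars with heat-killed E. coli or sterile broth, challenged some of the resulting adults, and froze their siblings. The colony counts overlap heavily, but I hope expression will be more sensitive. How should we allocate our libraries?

Your larvae received dead bacteria, so those frozen adults may have no protection to explain. The stimulus seemingly must persist through metamorphosis, although that mechanism is unproven. Before sequencing, inject new larvae with about 34,000 colony-forming units of live, tetracycline-sensitive E. coli. Include untreated, broth, killed-cell and undegradable-microsphere groups. Challenge adults with a resistant strain and count on tetracycline, looking for loads to fall by half or more with live cells and microspheres. Once protection is confirmed, sequence siblings from every group, prioritizing changes shared only by the protected ones.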